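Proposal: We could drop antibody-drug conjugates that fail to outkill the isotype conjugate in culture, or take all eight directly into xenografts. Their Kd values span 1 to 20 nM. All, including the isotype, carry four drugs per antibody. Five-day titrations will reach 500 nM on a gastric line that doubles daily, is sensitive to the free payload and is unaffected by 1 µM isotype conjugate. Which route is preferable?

Review: Unequal drug loading is the usual objection, but loading is matched here. I thought longer about setting the pass mark with a control that is itself armed. When a reference produces the very outcome being measured, useful candidates can vanish against it. With highly potent conjugates, background killing probably arrives before moderate binders engage their target, so a culture gate can reject the one that would do best in animals.

That requires the isotype to kill within the tested range, and this one is harmless at twice the top dose. At 500 nM, even the weakest binder should occupy about 96% of its antigen, with no background death to conceal the result. A tie would mean that it failed to kill sensitive cells while nearly saturating them. Use the culture gate, and compare those that pass in xenografts.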